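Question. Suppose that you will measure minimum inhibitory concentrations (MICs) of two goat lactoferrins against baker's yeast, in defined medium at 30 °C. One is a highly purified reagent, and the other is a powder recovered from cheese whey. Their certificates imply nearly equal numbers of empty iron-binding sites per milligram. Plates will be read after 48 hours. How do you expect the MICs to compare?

Model answer. The products are made differently and matched on a single specification. Whatever a specification omits is free to vary, and may govern the result. In starch analysis, enzyme lots with identical labelled activity can give very different values for one wholemeal flour, possibly because something in the flour hinders certain lots.

These certificates count iron sites but omit how much protein is broken. Predicting equal MICs could therefore underrate the more fragmented product. With bovine lactoferrin, similar free capacity does not ensure similar potency: pure, intact protein can remain about 16-fold weaker than fragment-rich powder even when stripped of iron, probably because some fragments are strongly antifungal. For goat protein this is only a suspicion, so I would tentatively favour the powder if it proves richer in fragments.

To find out, I would run SDS-PAGE at 2 and 100 μg per lane, then assay untreated, iron-depleted and iron-loaded portions of both products together, up to 1,024 μg/ml. Activity that survives dialysis and disappears with iron could still involve fragments. I would estimate the iron effect within each product, and the source effect between the two depleted portions.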